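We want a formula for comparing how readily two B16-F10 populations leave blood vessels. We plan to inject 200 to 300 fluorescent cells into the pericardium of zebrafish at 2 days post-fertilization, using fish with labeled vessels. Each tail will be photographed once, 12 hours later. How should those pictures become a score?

Tumor area in the tail lies either inside vessels (I) or outside them (O). Total area is I + O, so the extravasated fraction is O/(I + O).

Single endpoints can mislead in yolk, where B16 at 31 °C grows for three days and then drops unless given dexamethasone. Yolk results differ among labs and warrant a daily-imaged, two-site pilot. These injections, however, bypass the yolk, and scoring ends days before that drop. Take the single 12-hour image and compare the fractions, using one value per larva.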